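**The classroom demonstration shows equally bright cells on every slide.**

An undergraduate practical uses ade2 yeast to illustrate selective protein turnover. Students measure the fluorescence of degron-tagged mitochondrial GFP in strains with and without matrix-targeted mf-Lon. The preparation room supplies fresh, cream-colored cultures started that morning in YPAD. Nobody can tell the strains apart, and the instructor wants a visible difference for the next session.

The cultures probably have too much adenine. In ade2 yeast, mf-Lon degradation becomes visible only after adenine runs low and growth slows, even with constitutive expression.

Start fresh colonies 16–18 hours before class in 5 mL of synthetic complete glucose medium containing 19 mg/L adenine. Shake in 50 mL tubes at 30°C and 180 rpm. Let them redden, without diluting or adding adenine. Compare GFP with protease-free and degron-free cultures of the same age. Rehearse once with your strains, since this behavior is known mainly from W303.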